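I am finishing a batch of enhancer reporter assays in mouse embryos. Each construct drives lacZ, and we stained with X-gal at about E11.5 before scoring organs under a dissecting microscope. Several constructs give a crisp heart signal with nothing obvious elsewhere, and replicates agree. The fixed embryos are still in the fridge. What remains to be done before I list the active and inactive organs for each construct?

A list written today could label enhancers heart-only when they also act in liver. Even convincing embryos can conceal liver stain, probably because this blood-coloured organ is tucked under the heart. How often that happens is unknown, so check your own material.

Cut sections through heart and liver before declaring any liver inactive. Start with heart-positive constructs and those with open chromatin in fetal liver, including the crisp ones. Request xylene-free embedding, since xylene can wash out the blue product. Then look for blue inside liver cells on at least two sections without counterstain.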